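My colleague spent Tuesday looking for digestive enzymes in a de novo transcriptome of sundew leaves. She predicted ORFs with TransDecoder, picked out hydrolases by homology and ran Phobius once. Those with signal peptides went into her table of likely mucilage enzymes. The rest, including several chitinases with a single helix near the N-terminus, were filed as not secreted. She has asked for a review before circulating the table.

Protein sequences like these come from software guessing where translation begins, and TransDecoder can guess too far upstream, even in ORFs it labels complete. The added residues displace a signal peptide inward, so Phobius may read it as a membrane helix. Her rejected chitinases fit that pattern, and the table should wait until they have been retested.

She should take every negative, 5′-partial or complete, whose helix starts within about 70 residues. That limit is untested and should grow if rescues are common near it. In each sequence, she should locate the closest methionine upstream of the helix, cut away what precedes it and repeat Phobius. Sequences lacking such a methionine remain unresolved. Only those that gain a signal peptide join the table, with their edits recorded, and removal of proteins with remaining helices comes last.

Because a shortened membrane anchor can look like a signal peptide, she should also confirm that related plant enzymes start nearby, that the discarded segment is unconserved and that another predictor supports cleavage.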